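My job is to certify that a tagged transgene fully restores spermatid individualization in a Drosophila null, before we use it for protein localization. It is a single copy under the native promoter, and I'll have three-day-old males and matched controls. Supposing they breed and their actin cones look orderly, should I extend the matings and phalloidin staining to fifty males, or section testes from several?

"Fully restores" is a claim about completion, and I'd be supporting it with signs of progress. Those miss anything that goes wrong afterwards. In hot conditions, many mosquitoes with malaria cysts in the gut never get parasites in their salivary glands, so gut counts exaggerate infectiousness.

My cones could similarly travel without wrapping the spermatids, while the successful cysts supply the offspring. Fifty males would only make me surer of an inflated rescue. The evidence is thin, but fertility, coordinated cones and large bulges can coexist with failure in roughly half the cysts.

So I'll section for electron microscopy, choosing mature, central cysts with dark major mitochondrial derivatives. I'll score whether all 64 spermatids have their own membranes and, separately, whether cytoplasm is cleared. The transgene passes only if both defect fractions, calculated per male, match controls within a margin I set beforehand.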